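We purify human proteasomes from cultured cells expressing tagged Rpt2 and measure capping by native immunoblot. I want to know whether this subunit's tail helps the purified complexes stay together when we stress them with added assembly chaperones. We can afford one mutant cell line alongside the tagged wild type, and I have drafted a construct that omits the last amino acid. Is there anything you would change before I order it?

Order a construct that omits all three HbYX residues. Yeast Rpt2 shortened by just one still resists the chaperone Nas6, although the same edit sensitizes Rpt3 and Rpt5. Its smaller contribution emerges only once the motif is completely removed, so a negative from your draft would settle nothing. Complete removal leaves yeast with adequate 26S, but neither that nor the three-residue rule is established for human cells. Check your yield of tagged 26S first, then compare treated and untreated complexes from both lines under conditions that spare wild type.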